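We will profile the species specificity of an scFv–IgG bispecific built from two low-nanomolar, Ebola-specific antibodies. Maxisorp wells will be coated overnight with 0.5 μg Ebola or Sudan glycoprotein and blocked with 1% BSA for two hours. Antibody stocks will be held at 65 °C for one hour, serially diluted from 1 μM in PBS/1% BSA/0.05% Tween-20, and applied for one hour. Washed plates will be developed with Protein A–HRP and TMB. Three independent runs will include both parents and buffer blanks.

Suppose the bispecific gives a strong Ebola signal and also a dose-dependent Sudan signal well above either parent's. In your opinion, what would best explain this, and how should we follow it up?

Let's follow the bispecific from its stock tube, where it first spends an hour at 65 °C. The parents' Fabs have constant domains to stabilise them and may largely survive. An scFv lacks that support and often melts at roughly 50–65 °C, so we probably get unfolded scFvs that pull otherwise functional IgGs into aggregates. Large particles may be left in the tube, lowering our true concentration, while soluble ones enter the dilution series.

In the well, surviving binding sites still recognise Ebola glycoprotein. But exposed hydrophobic surfaces can also stick to Sudan glycoprotein, BSA or bare plastic. BSA and Tween in the diluent reduce this, yet multivalent aggregates can resist washing. How much must stay? Assuming 100 μL at 1 μM, we add roughly 20 μg, and a nanogram or so can give clear colour. Protein A–HRP then reports retained Fc however it got there. Sticking rises with dose, and our controls miss it, since the blanks lack antibody and the parents lack the scFv.

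Could we instead have real cross-reactivity, with two weak Sudan interactions strengthened by avidity? That requires both sites to recognise Sudan appreciably and engage together, which is much less likely with Ebola-specific parents.

So our best explanation is non-specific binding by heat-damaged bispecific. We should titrate heated and unheated bispecific and parents on Ebola, Sudan, unrelated-protein and BSA-only wells, and compare the stocks by size-exclusion chromatography, including total recovery. We expect the heated bispecific to bind the control wells too, and unheated monomer to keep its Ebola binding while losing most of the Sudan signal. We should then drop the heating from specificity assays. Only if unheated monomer binds Sudan selectively, and soluble Sudan glycoprotein competes it off, should we pursue broader specificity.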